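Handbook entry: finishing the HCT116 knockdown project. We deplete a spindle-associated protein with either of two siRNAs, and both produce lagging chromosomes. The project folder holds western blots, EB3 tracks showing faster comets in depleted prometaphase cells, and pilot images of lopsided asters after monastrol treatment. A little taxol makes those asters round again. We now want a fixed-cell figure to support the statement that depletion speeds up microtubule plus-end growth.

1. Check where the claim about speed comes from. Lopsided asters that respond to taxol can mislead when they are the only evidence of direction, because losing an assembly promoter can also produce them. Here, comets have already been tracked in depleted mitotic cells, so the usual reading applies and you can proceed.

2. Plate control cells and cells treated with each siRNA on coverslips. Keep the depletion conditions used for tracking, so that both measurements describe the same cellular state.

3. Add 70 µM monastrol for three hours, with and without 2 nM taxol. Monastrol prevents the spindle poles from separating, and the taxol arm tests whether damping microtubule dynamics restores symmetry. Match the solvent across conditions so that it cannot explain a difference.

4. Fix the cells and stain for tubulin, centrosomes and DNA. You need to see where the pole sits relative to the microtubules and chromosomes.

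5. Code the slides and score them against a single definition of asymmetry, because borderline shapes invite bias. For each condition, divide the number of asymmetric monoasters by the total number of monoasters scored.

6. Compare these fractions across independent repeats. Look for an increase with both siRNAs that falls towards control levels in taxol. Agreement between siRNAs supports specificity, while the rescue links the shape to microtubule dynamics.

7. If the pilot pattern holds, present it beside the tracks as supporting evidence of faster plus-end growth after depletion. This statement needs no further assays of direction, since it rests on a direct measurement of speed.

The warning in step 1 comes from limited evidence, and experience differs between laboratories. Check that asymmetry and speed go together in our cells by lining up the scores with the existing tracks for each siRNA.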